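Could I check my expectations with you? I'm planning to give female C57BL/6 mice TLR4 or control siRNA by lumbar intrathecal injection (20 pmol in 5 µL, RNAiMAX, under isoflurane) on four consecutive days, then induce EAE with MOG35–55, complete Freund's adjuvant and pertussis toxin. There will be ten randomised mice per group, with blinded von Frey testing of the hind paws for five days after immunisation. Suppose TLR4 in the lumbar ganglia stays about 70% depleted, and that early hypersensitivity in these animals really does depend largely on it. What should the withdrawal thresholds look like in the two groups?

The delivery steps deserve a look first. Cationic lipid and duplex RNA can provoke innate immune signalling, and repeated lumbar puncture can irritate nerve roots. Both groups receive these, along with isoflurane, so modest irritation would lower both baselines without separating them. It would have to push thresholds near the floor of the assay to hide protection, which is unlikely at this dose.

The targeting siRNA might itself alter normal touch. However, TLR4 contributes mainly to inflammatory sensitisation and little to ordinary mechanotransduction, so a shift large enough to mimic protection is improbable. Readings before the injections and just before immunisation would reveal one.

Adjuvant and pertussis toxin also cause inflammation independently of MOG. This limits attribution to myelin autoimmunity, but leaves the prediction intact if the hypersensitivity depends on ganglionic TLR4.

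The groups should therefore start with similar thresholds. Control siRNA mice should show a clear fall over the first few days, perhaps to roughly half of baseline or less. TLR4 siRNA mice should stay significantly higher and nearer baseline, probably with a small decline because some receptor remains. Weakness should not confound testing, since motor signs usually begin after about day nine.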